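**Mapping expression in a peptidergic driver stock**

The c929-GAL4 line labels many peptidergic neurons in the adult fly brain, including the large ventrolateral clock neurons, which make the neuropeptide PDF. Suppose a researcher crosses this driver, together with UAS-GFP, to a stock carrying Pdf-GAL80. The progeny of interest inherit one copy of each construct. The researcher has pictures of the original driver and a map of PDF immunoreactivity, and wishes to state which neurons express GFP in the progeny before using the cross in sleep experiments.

It is tempting to erase the PDF map from the driver's pattern and report what is left. This gives only a prediction. GAL80 represses by binding GAL4, and its success depends on the supply of both proteins in each cell. Fewer neurons may be removed than either a promoter map or an antibody suggests.

DvPdf-GAL4 illustrates the point. Pdf-GAL80 blocks it in PDF neurons, but a single copy of Cry-GAL80 fails to do so in the PDF-positive s-LNvs, even though they contain CRY. That same copy does block the fifth s-LNv and the CRY-positive LNd, while CRY-negative LNds seem to be spared. These observations are qualitative, and the likely explanation, a shortage of GAL80 relative to GAL4, is unmeasured. They cannot decide the outcome for another driver, insertion or dose.

Establish the c929 pattern as follows.

1. **Survey the groups.** Record the driver's strength and the presence of PDF in each. Give native protein more weight than promoter-GAL4 labelling, which amplifies weak activity.
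2. **Make a provisional call.** Moderately driven PDF cells should turn off, and cells without detectable PDF should remain on. Any very strongly driven PDF cell is a candidate for escape.
3. **Examine the real genotype.** Image progeny with the intended copy number alongside siblings that did not inherit GAL80. Use anti-PDF to locate the large ventrolateral neurons whether or not they are green.
4. **Inspect the arbors.** Cell counts vary between brains, so also look for GFP in the PDF-positive fibres of the optic lobe and posterior optic tract.
5. **Deal with residual expression.** Try two GAL80 copies or an additional GAL80 active in the escaping cells, and repeat the imaging.
6. **Interpret from the images.** A sleep effect that disappears with GAL80 implicates the cells shown to be switched off. An effect that survives may arise from any cell still expressing, including a PDF neuron that escaped.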